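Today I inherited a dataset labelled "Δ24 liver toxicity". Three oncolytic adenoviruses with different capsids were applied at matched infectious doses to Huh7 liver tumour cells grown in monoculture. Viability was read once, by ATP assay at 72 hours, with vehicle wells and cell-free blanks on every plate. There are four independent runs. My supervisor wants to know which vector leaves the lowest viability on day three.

A hasty verdict that these data lack an essential early reading would throw out a usable experiment. That objection belongs to mice dosed intravenously. There, capsids can kill Kupffer cells, and serum enzymes can rise and clear before any injury linked to viral gene expression appears. For animals I would bleed at about 12 hours and again at 48–72, checking the timing in a pilot because findings vary among labs.

My wells contain only Huh7 cells. They have no Kupffer cells to lose, and I am not measuring a serum signal that the circulation clears. The question concerns viability on day three, which is when it was read.

So I will do the ordinary analysis. I will subtract the blanks, divide each signal by its plate's vehicle mean, and average the technical replicates within each run. Then I will compare vectors by ANOVA with run as a block, followed by Tukey's test. I will label the result as 72-hour Huh7 viability, which makes no claim about liver safety in an animal.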